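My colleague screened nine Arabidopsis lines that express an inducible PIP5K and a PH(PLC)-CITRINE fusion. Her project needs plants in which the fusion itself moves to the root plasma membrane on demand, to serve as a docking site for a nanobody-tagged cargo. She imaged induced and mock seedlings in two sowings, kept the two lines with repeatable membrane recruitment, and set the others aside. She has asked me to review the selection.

Her selection is sound. Screening this way goes wrong when the goal is PtdIns(4,5)P2 accumulation, because roots can be rich in the lipid while PH(PLC) stays cytosolic. That goal requires lipid measurements on every line. Here the desired trait is movement of the fusion itself, which her images measure directly. A line with abundant lipid and a cytosolic docking protein would be useless to her. She should proceed with the two lines and test cargo docking, describing them as recruitment lines without making claims about their relative lipid content.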